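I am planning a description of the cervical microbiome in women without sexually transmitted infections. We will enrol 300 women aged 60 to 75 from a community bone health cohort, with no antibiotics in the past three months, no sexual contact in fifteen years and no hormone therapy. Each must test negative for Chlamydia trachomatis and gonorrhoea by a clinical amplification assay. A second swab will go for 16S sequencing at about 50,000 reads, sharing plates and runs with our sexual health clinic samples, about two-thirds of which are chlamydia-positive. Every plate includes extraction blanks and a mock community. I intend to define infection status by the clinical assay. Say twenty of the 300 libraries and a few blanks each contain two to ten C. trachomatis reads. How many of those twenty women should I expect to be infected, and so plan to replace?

Your women are about as unlikely to have chlamydia as any group you could recruit. They are over sixty or just sixty, come from a community cohort, and have had no sexual contact for fifteen years, whereas untreated infections mostly clear within a few years. Sexual histories can be wrong, but each woman will also have passed a sensitive clinical test, with no recent antibiotics to suppress the organism.

Could that test miss something sequencing finds? A scant swab from an atrophic cervix or a rare variant lacking the assay target could cause a miss. However, targeted amplification is generally more sensitive than a broad 16S survey. Even if we generously suppose that one woman in two hundred is infected and that the assay misses one infection in ten, you would expect only 0.15 missed infections among all 300. That cannot account for twenty.

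Now consider what sits beside their samples. Two-thirds of your clinic specimens are positive, and small amounts of DNA can move between wells, while reads can be assigned to the wrong index. Two to ten reads in 50,000 is at most 0.02%, a level such transfer readily produces. Postmenopausal samples often contain little bacterial DNA, which makes stray molecules easier to see. Most tellingly, your blanks contain the same counts, and a blank cannot be infected. Because transfer is patchy, you would expect it in only some blanks and some libraries.

These traces will barely alter your description of the abundant organisms, although you should not present them as cervical residents. Replacing the women would cost twenty recruitments, and it might bias the cohort by preferentially removing those with sparse bacterial communities. Their replacements would then face the same chance of picking up stray reads.

You should expect none of the twenty to be infected. I cannot make the chance of a single case zero, but it is small. Keep the clinical assay as your definition and plan no replacements.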